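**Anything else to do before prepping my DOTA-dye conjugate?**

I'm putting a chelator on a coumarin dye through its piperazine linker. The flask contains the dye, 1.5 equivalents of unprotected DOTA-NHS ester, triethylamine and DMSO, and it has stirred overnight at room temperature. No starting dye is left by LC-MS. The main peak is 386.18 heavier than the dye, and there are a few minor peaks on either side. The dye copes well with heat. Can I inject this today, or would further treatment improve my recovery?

**Accepted answer**

You can purify it today. The deciding detail is which active ester you used.

There is a case where a finished DOTA coupling benefits from further treatment. With unprotected DOTA-p-nitrophenyl ester, some conjugate can carry one to three additional p-nitrophenyl groups, seen as later peaks in mass steps of 121.02. Stirring that mixture at 70 °C for about 3 hours converts them into product that would otherwise be discarded.

You used the NHS ester, and nothing in your flask supplies a p-nitrophenyl group. Your minor peaks cannot be those adducts, so there is no reason to add that heating step, however robust the dye is.

Dilute the mixture with acidified water, check that it stays dissolved, filter it and run your usual C18 gradient in water/acetonitrile with 0.1% TFA. Hydrolysed DOTA and N-hydroxysuccinimide should come off near the front. Follow the dye's absorbance and collect the peak with the 386.18 mass gain. Check the fractions by LC-MS for purity and metal complexes, then pool the clean ones and freeze-dry them.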